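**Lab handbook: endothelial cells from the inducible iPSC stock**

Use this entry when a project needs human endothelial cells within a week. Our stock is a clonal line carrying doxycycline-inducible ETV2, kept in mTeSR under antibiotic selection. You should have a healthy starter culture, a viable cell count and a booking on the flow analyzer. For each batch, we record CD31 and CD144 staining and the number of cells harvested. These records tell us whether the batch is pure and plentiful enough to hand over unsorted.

1. **Seed heavily.** Plate single cells on Matrigel in mTeSR with ROCK inhibitor at 100,000–300,000 cells/cm². They should almost cover the well tomorrow. Numbers drop during induction, so leaving space for growth gains nothing.

2. **Check the bottle.** This matters most. Take plain DMEM/F12, which can give better than nine-tenths purity. Simply removing pluripotency factors is insufficient: LaSR can leave about two-thirds of cells unconverted and do worse than mTeSR. Insulin lowers purity, so avoid Advanced DMEM/F12, Essential 6, ITS, N-2 and standard B-27. Other factors must also contribute, since mTeSR contains insulin too.

3. **Induce for three days.** The day after seeding, change to the plain medium with 1 µg/mL doxycycline and nothing else. Do not rescue dying cells with supplements, because you can regain numbers later.

4. **Assess on day 3.** Count cells and measure the CD31+CD144+ fraction. Look for uniform cobblestones, since colony-like clumps indicate incomplete conversion. If purity disappoints, review medium and density before suspecting silencing. Batches that must be induced in LaSR will need sorting.

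5. **Replate to rebuild numbers.** On the same day, transfer about 30,000 cells/cm² to collagen IV in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2. Insulin is now acceptable. Serum-containing EGM2 tends to give fewer, slightly less pure cells.

6. **Harvest from day 5.** Plan on roughly four endothelial cells per cell seeded, or twenty by day 15 as growth slows.

7. **Verify function.** Markers alone do not establish behavior, so test acetylated LDL uptake, cord formation and ICAM1 induction by TNF-α.

8. **Validate each new clone.** Support comes from few high-copy clonal lines, and experience elsewhere is mixed. Pooled or low-copy lines may convert less well. Try three densities across the range, include a second medium, and record both purity and yield.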